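Proteins often use one region for several tasks, so an edit aimed at one can spoil another. Making a secretory protein's export motif acidic can also prevent attachment of a neighbouring sugar in vitro. The attachment site survives, but the enzyme responsible possibly recognises it poorly, leaving two defects to explain any failure.

In the scaffold protein TKS5, a double mutation meant to prevent lipid binding also severs a protein association, which chiefly explains its failure to reach endosomes. Testing each substitution separately, for both activities, tells the two apart.

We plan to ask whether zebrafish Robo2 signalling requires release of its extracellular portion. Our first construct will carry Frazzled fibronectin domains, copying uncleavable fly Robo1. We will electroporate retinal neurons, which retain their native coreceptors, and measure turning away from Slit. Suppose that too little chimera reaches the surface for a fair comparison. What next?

This edit is far larger than either of those, with more opportunity for collateral damage. A coreceptor contact could vanish just as the sugar or TKS5's partner does. Forcing expression higher would conceal that loss, and poor turning might then be blamed on absent shedding.

That remains conjecture in fish. In fly Robo3, however, the swap removes detectable binding to RPTP69d, which raises surface receptor levels in cultured cells. It does not even reduce cleavage, so simply splitting the alteration, as with TKS5, may not help.

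Return to native Robo2, establish whether and where it is cut, and try short substitutions there. Advance only those that reduce cleavage at matched expression while preserving Slit binding, partner binding and the proportion of receptor at the surface.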